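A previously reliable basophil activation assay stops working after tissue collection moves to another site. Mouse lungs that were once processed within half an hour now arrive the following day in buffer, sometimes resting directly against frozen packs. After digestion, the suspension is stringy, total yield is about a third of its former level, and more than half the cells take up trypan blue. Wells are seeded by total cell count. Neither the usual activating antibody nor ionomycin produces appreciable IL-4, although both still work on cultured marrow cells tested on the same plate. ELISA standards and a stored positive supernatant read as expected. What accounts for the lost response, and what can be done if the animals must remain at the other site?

The cells are almost certainly dying in transit, from overnight storage compounded by freezing against the packs. DNA from dead cells makes the suspension stringy and traps survivors, while seeding by total count more than halves the live cells per well. The failed ionomycin response fits this, and your controls clear the reagents and ELISA.

The most dependable fix is to digest and stimulate at the collection site, then ship frozen supernatants on dry ice. A same-day courier is next best. If overnight shipping is unavoidable, send intact lungs in full tubes of tissue storage solution or RPMI with 10% serum at 2 to 8°C. Use refrigerated packs, padding and a temperature logger.

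On arrival, digest gently with 50 to 100 µg/mL DNase I, filter, and remove dead cells if viability remains below about 70 to 80%. Rest the cells for an hour or two at 37°C, seed by live count, and check basophil frequency by flow. Cleanup alone won't restore damaged basophils.

Before committing more experimental animals, split a few lungs between immediate processing and protected overnight storage, then test both stimuli at equal live cell numbers. If ionomycin still fails after storage, move the stimulation to the other site, where it needs little beyond a hood, centrifuge and incubator.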